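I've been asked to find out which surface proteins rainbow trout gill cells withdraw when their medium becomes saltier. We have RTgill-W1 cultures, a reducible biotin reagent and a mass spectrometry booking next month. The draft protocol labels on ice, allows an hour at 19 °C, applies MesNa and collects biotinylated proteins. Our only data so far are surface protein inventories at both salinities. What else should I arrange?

Streptavidin beads bind biotin regardless of which side of the membrane it came from. Any surface tag surviving reduction will therefore pass for withdrawn protein.

Even HeLa residuals range from below 0.1% to around 2%, so I need trout numbers. I'll fix, permeabilize and stain cells with fluorescent streptavidin, setting the unstripped cytometry signal to one. Stripped cells kept on ice give r, and the increase after incubation gives f. Then r(1 − f) / [f + r(1 − f)] tells me how much captured signal never entered.

If that could blur the salinity effect, I'll cap the surface of intact, stripped, quenched cells with cold free streptavidin at 25–50 µg/mL for half an hour. Five washes must precede lysis, or I'll cap internal biotin too. The evidence is thin and may not carry over, so I must see ice controls fall to unlabeled brightness while incubated cells keep their internal stain.

Each salinity also needs a fully processed ice control for peptide-level subtraction. Only then will I compare uptake against our surface inventories.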